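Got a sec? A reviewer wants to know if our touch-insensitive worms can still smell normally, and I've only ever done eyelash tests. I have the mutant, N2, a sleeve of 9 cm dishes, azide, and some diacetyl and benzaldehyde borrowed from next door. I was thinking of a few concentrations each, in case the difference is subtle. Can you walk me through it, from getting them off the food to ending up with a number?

Sure, you want a population chemotaxis assay, using well-fed young adults.

- A day or two ahead, pour unseeded plates of 2% agar with 5 mM potassium phosphate (pH 6), 1 mM calcium chloride and 1 mM magnesium sulfate.
- On the day, dilute each odor 1:100, 1:1,000 and 1:10,000 in ethanol. Avoid crusty benzaldehyde, which has oxidized.
- Mark two opposite spots 1 cm from the edge.
- Rinse the worms off their food, then wash twice in S basal and once in water, letting them settle each time.
- Place 100 to 150 in the center, wick them dry with tissue and give both strains 15 minutes to disperse. Washed mec-4 worms clump, and a late start on a fading odor could mimic poor smell. Your mutant may differ, so check that any clumps have cleared.
- Add 1 µl of odor to one spot and ethanol to the other, and close the lid.
- Five minutes later, put 1 µl of 1 M azide on each to trap arrivals. It's very toxic, so wear gloves and keep it away from acid.
- After a fixed time of over 2 hours at 20°C, count those paralyzed within 1 cm of each spot, and the total.

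Your index is (odor minus control) divided by (odor plus control), and N2 should reach roughly 0.7 or more at its best dilution. Run three plates per condition on three days, scored blind, so grab more dishes.

Touch mutants can be sluggish, so also record how many never leave the center, and distrust an index based on few arrivals. Excluding stragglers doesn't correct a late start, so it can't replace the wait.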